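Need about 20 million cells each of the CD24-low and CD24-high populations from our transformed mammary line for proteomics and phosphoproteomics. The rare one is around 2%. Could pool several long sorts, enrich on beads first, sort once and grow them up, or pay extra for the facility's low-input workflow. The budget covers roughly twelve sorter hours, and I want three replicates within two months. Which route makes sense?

I'd sort and grow them up, with the low-input workflow as your fallback. You'd be measuring cultured descendants, but it's the only realistic way to get the full 20 million, and gives deep coverage and undisturbed adherent signalling.

If your line is HMLER or similar, both fractions can hold their phenotypes for about a month attached in DMEM:F12 (1:1) with 10% serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Avoid serum-free mammosphere medium, where attached CD24-low cells produce CD24-high cells and the sorted CD24-high fraction dies. This varies between labs and may not hold for your line, so treat the first fortnight as a test of growth, viability and morphology, and recheck CD44/CD24 weekly and at harvest.

In week one, sort three independent cultures on CD44 and CD24 to above 99.5% purity, for about an hour each. From 100,000 cells you need about eight doublings, so aim to harvest by week five, leaving the remainder for mass spectrometry.

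Pooling long sorts won't reach your target. At 2%, 20 million rare cells means processing a billion, which takes about 28 hours at 10,000 events per second, per replicate and before losses.

If either fraction drifts or stalls, sort fresh cells for the low-input workflow in weeks three to five. Ask the facility now what it needs for phosphoproteomics specifically, and measure recovery and protein yield early. Your remaining nine hours, split into three sessions at a gentler 5,000 per second, should give roughly 400,000 to 600,000 rare cells each after setup and losses. That is around 40 to 110 micrograms of protein, depending on cell size. It's ample for a proteome and often workable for low-input phosphoproteomics, though with fewer sites detected.

Beads are worth adding if the yield falls short. If the rare cells are CD24-low, deplete the CD24-high majority and then sort, since raising them from 2% to 20% gives up to ten times more per sorter hour. If they are CD24-high, enrich positively. You'll need much larger starting cultures, and should check that the bead antibody doesn't block your sorting antibody.

Dissociation and sorting both alter phosphorylation, so lyse expanded cells on the plate, and keep both populations cold with matched handling times. Wash in protein-free PBS with phosphatase inhibitors before lysis or snap freezing, as leftover serum or BSA can swamp a small sample. Match protein input between populations and have all six samples processed together.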